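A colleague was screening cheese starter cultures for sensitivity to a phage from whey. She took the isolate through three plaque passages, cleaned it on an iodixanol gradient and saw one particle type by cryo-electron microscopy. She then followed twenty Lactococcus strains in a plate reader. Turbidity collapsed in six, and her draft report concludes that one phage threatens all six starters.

The growth curves support only the statement that this preparation lyses six starters. Iodixanol still separates by physical properties, cryo-electron microscopy still compares shapes, and look-alike phages can stay together through plaque passages. Turbidity would fall whichever one was responsible. Such persistence is sparsely documented, so she should check her own tube.

Above all, she should sequence nuclease-treated particles from the screened preparation, assemble all clean reads de novo and examine every viral contig, its coverage and the unmapped reads. One genome explaining essentially all viral reads would justify "one phage" within the detection limit.

Several complete genomes, each with terminase, portal and capsid genes, would call for a specific PCR for each. She should test fresh single-plaque lysates, propagate and resequence those with one marker, and report co-occurrence if the markers never part. Lysogeny genes and PCR on the uninfected host would help identify a prophage.

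Finally, she should confirm a titer rise on each sensitive starter, adding genome-specific quantitative PCR for a mixture to show which member multiplied.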